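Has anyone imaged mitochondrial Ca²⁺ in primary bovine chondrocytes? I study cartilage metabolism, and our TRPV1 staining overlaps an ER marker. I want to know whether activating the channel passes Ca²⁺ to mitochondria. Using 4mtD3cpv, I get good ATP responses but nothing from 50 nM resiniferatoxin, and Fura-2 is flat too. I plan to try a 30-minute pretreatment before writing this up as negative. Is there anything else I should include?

Repeat it with mito-R-GECO1 before calling it negative. ER-resident TRPV1 can produce a trickle that SERCA largely recaptures, leaving Fura-2 almost flat and matrix Ca²⁺ just above its usual 0.1 µM. Your FRET probe, with a Kd around 0.6 µM, can pass the ATP test and still overlook that trickle. Mito-R-GECO1 has a reported Kd around 0.14 µM, and here sensitivity matters more than having a ratio.

Drop the pretreatment too. Half an hour of agonist can loosen ER–mitochondria contacts and leave matrix Ca²⁺ below where it started, so you could get the direction wrong.

Here is how I would run it.

1. Transfect two days before imaging.
2. Find a working dose with an ER Ca²⁺ sensor, going up to 10 µM resiniferatoxin. Potency at the internal channel is poorly defined, and 50 nM may be far too little.
3. Put the cells in Ca²⁺-free buffer containing 1 mM EGTA at room temperature, and take an RFP frame every 5 seconds.
4. Collect a baseline, then add the drug while recording and continue for several minutes. Give matched coverslips vehicle on the same schedule.
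5. Add 1 µM ionomycin last to show that the probe works and the stores still hold Ca²⁺. Keep 100 µM ATP for separate coverslips.
6. Subtract background and compute (F − F₀)/F₀ for each cell, using its baseline as F₀. Report the response relative to vehicle and the proportion of responders.
7. Try blocking the response by pretreating with 10 µM 5′-iodoresiniferatoxin, and include the blocker alone because it can depress the signal. Add a knockdown if possible, as these doses invite off-target effects.
8. Track matrix pH in sister dishes, since a more alkaline matrix also makes the probe brighter.

This advice rests on little evidence, from a different cell type, so try both probes side by side. Keep a lower-affinity one for big releases, which can saturate the red sensor.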